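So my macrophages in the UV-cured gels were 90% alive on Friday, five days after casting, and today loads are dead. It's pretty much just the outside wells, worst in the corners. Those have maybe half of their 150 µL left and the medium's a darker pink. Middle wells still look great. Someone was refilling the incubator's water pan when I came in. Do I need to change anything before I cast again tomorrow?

Yes, fix the humidity, but keep your gel recipe and cure. The pan almost certainly ran dry, and evaporation concentrated the salts enough to kill cells in the outer wells.

1. Check tomorrow that the pan is full and CO2 and temperature are steady, then top it up every Friday.
2. Cast only in the inner wells, and fill the outer ring with sterile PBS or water.
3. Use 200 µL of medium if it fits, feed before weekends, and keep the plate away from the door.

Change the medium on the surviving gels today and exclude the shrunken wells from your analysis. Check the middle wells' volumes as you go, since even sublethal salt stress can alter macrophage cytokine output.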